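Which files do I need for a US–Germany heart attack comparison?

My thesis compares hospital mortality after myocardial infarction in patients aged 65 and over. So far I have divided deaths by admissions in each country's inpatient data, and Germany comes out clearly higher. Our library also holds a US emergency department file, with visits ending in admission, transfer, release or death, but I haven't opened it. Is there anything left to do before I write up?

Open that emergency file and add the patients who died without admission to both your US numerator and denominator. Count those aged 65 and over with infarction as the first-listed diagnosis, applying survey weights if it is a sample, and call the total E. Your rate is (D + E)/(N + E), with N inpatient cases and D their in-hospital deaths within 30 days.

Germany normally bills these early deaths as inpatient stays, so your present comparison counts them against Germany alone. Even if E is only around a hundredth of your cases, it can be around a tenth of your deaths.

Leave the other visits out. Admitted and transferred patients should already appear in inpatient data, and people released probably had no infarction.

Standardize by age and sex, hold transfer rules fixed, and present the ratios before and after the addition. Check that the countries' day-zero shares of deaths move closer, and repeat for ST-elevation infarction. Expect the gap to narrow, but don't attribute the remainder to care quality, because severity, coding and length of stay may differ too.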